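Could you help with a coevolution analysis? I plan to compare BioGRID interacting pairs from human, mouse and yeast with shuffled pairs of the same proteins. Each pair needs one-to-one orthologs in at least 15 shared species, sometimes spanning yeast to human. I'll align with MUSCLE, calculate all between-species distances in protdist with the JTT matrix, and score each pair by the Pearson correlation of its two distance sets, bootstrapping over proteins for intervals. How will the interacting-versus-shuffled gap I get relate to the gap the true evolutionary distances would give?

If the measured gap were wrong despite well-behaved shuffles and tight intervals, the distance calculation would be a natural suspect. Both groups pass through it, and bootstrapping proteins simply reuses its errors.

JTT without rate variation among sites underestimates long distances, particularly between yeast and animals. However, Pearson correlation ignores any uniform rescaling, so only curvature and protein-specific errors matter. The compression largely preserves the order of distances, keeping close species close and distant species distant. It also acts on the same proteins in both groups. To create or erase a gap, it would have to change the agreement between true partners substantially more than that between shuffled partners. Partners with similar constraints could share some distortion, but that is likely to be a secondary effect.

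One step further back, short sequences, poor alignments and faulty gene models add error to the distances. Mostly independent errors weaken correlations in both groups. As a rough illustration, a 10% attenuation would turn correlations of 0.80 and 0.70 into 0.72 and 0.63, leaving a gap of 0.09 instead of 0.10. Erasing it would require errors to dominate much of the dataset, which is unlikely for reasonably divergent, alignable one-to-one orthologs. Any failed protdist estimates should be excluded rather than treated as distances.

The measured gap should therefore have the same direction and roughly the same size as the gap from true distances on those species sets, probably with modest shrinkage from estimation noise. JTT is a reasonable choice, and another standard matrix or a gamma correction should move individual scores more than it moves the overall comparison. Both groups may score highly because they share a species tree, but that would also happen with perfectly known distances.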